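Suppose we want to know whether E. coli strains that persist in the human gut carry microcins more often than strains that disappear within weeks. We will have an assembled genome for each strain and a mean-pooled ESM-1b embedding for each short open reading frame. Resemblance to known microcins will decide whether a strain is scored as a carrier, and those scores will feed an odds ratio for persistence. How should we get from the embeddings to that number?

Each embedding begins as one vector per residue, and averaging those vectors gives a single point with a direction and a length. A genome supplies thousands of such points, among which a microcin must rank near the top to be noticed. Every carrier score therefore depends on how closeness is defined.

For query q and candidate x separated by angle θ, squared Euclidean distance is

Σ(qᵢ − xᵢ)² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Cosine distance keeps only 1 − cos θ. Setting both lengths to one reduces the expression to twice that quantity, so normalizing makes the two rankings identical.

The lost length may be useful, though this explanation is unproven. What does happen is that cosine can keep a true microcin out of an E. coli genome's top five, whichever other microcin you search with. Carriers then count as noncarriers, which can distort the odds ratio. Euclidean and Manhattan distances recover roughly nine targets in ten. The procedure follows from this.

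1. Collect reading frames of 30–150 residues in all six frames, including those a gene caller skips.
2. Embed and average them alongside several microcin queries, without normalizing.
3. Sort in ascending order of √Σ(qᵢ − xᵢ)² or Σ|qᵢ − xᵢ|.
4. Plot each query's nearest 50, and retain candidates that reach the top two for several queries, ahead of a gap.
5. Score carriers by looking for a 15–18-residue double-glycine-type leader, hydrophobic positions −4, −7 and −12 relative to cleavage, and a neighboring exporter.

Because labs report differing results, test all three metrics on whole genomes of established carriers, with self-matches removed. If none places the known microcins in the top five, postpone the analysis and inspect your reading frames and embeddings. Otherwise, score both groups with one metric that does so reliably, and calculate (persistent carriers × transient noncarriers)/(persistent noncarriers × transient carriers).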